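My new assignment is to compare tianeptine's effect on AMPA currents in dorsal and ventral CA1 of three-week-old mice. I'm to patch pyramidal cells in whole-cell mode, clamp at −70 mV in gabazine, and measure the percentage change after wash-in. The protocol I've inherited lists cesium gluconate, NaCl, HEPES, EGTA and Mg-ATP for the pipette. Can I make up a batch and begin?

I see no spermine on that list. Leaving it out lets these currents creep upward even at −70 mV and can hide tianeptine's enhancement, which otherwise survives gabazine. Both regions could then look insensitive just because of my solution.

Other labs' findings are mixed, so I'll first alternate cells with and without spermine in each region, keeping gabazine on and watching from break-in. For the regional comparison itself, I'll put 100 µM spermine in every pipette before calling either end of CA1 unresponsive.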